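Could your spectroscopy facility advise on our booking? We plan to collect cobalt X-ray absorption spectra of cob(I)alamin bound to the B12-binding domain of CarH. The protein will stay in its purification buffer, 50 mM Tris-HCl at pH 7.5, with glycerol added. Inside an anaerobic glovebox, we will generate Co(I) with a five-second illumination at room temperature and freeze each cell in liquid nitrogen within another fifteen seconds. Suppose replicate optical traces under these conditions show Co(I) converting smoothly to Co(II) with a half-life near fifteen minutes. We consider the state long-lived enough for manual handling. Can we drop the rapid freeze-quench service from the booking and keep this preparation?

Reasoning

The time from the start of illumination to freezing is at most twenty seconds. With a half-life of 900 seconds, that costs about 1.5% of the Co(I), and even a full minute would cost under 5%. A Co(II) contribution that small is around or below what I could distinguish in an edge fit. The smooth, replicated decay also gives me no hint of a fast phase that quicker freezing would rescue.

Could freezing itself speed up the loss? Co(I) is oxidised more readily in acid, so a buffer that acidifies on freezing, as sodium phosphate can, would worry me. Tris moves the other way, gaining roughly 0.03 pH units per degree of cooling, which should if anything favour Co(I). Glycerol limits ice formation and the accompanying concentration of solutes. Cooling a small cell takes seconds, so the reaction would have to accelerate about tenfold or more just to lose a few additional percent.

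Trace oxygen is another possibility, but the optical traces were taken under these conditions and already include its effect. Likewise, they show that the illumination produces Co(I) in this preparation. Any incomplete conversion would be a matter of light delivery, which a faster quench would not improve. Once the sample is in liquid nitrogen, diffusion and ordinary oxidation should effectively stop. In the beam, the usual hazard is photoreduction, which is less troubling for cobalt already in the +1 state and is not something rapid quenching would prevent.

None of these comes close to overturning a 45-fold margin between half-life and handling time. I am confident that manual freezing is adequate, and I expect about 98% of the Co(I) generated to be retained. I would drop the rapid freeze-quench service and keep the preparation.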